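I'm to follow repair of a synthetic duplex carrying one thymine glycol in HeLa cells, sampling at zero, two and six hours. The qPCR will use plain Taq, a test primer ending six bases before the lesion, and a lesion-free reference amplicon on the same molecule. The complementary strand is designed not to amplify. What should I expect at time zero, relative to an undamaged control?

Uneven recovery from the cells is the obvious worry, but the reference sits on the same molecule and cancels that out.

I'm less comfortable with counting on an obstacle to keep one class of molecules silent. If an obstacle leaks, whatever gets past is scored as never having met it. Here Taq sometimes copies through thymine glycol, and each such copy is ordinary DNA that doubles freely afterwards. The delay is only about four cycles, so time zero should look roughly 6% repaired. I could mistake that for very fast repair, or lose a real early rise in it.

My instinct would be to keep the primer clear of the damage, but for this lesion covering it discriminates better, possibly because the distorted end behaves like a mismatch. So I'll end the primer one nucleotide past the lesion, with its penultimate A opposite the thymine glycol. Plain Taq stays, since proofreading enzymes leave only about one cycle. I can hope for five to six cycles, or 2–3% apparent repair at time zero.

That ranking rests on one sequence context, so I'll screen ends from −1 to +2 on pure damaged and undamaged DNA, and keep the widest gap that leaves the control amplifying efficiently.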